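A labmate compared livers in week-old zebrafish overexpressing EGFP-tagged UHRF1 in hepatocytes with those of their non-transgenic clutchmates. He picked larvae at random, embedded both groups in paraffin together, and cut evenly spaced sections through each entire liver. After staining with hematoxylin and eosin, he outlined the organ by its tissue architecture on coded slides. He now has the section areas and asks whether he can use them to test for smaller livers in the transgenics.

A hasty verdict would dismiss any shrinkage in these fish as a staining artifact, and that would be wrong. The genotype and age do invite suspicion. By day 7, UHRF1-overexpressing livers no longer stain with Cy3-streptavidin, which detects endogenous biotin, whereas sibling livers still do. Had he relied on that signal, he could have recorded existing organs as missing. He would then have needed EGFP outlines for transgenics and Cy3 outlines for siblings, supported by agreement between the labels at day 5.

But his boundaries came from tissue architecture in sections. Liver remains recognizable there whether or not it binds streptavidin, so that source of bias cannot enter his measurements. He needs no second label.

He should finish the analysis in the ordinary way. For each larva, he sums the liver areas and multiplies by the distance between measured sections to estimate volume. He then compares genotypes, treating each larva as one observation, and reports the difference with a confidence interval, noting that the volumes describe fixed, embedded tissue.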